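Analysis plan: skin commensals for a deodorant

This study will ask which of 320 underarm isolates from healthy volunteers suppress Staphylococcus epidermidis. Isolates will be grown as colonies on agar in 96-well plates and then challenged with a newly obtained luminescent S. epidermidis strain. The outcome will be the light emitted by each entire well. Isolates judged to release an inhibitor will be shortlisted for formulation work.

The way the reporter is applied will be settled before any isolate is classified. A conventional agar overlay can leave a bright border of surviving cells around a potent producer, perhaps because hydrophobic compounds spread poorly through the gel. Whole-well readings include that border and can turn a true hit into a negative. Broth delivery lowers misclassification markedly for S. aureus, yet has little effect on it for Escherichia coli Xen14, so a benefit for S. epidermidis will not be assumed.

1. Qualification plates will carry established producers, at least one making a hydrophobic antibiotic, together with a rapidly growing nonproducer, reporter-only wells and reporter-free blanks. Colonies will grow for seven days at 30°C.
2. Matched wells will receive 100 µL of reporter at 5 × 10^5 CFU/mL, either in nutrient broth or in medium with 1.5% agar.
3. Plates will be measured and imaged at 24 and 48 hours. Bright borders and incorrect calls will be recorded for each format.
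4. Broth will be adopted if its producer wells reach background and its nonproducer wells remain far above that level. Failing this, screening will wait until a format meets both conditions.
5. The 320 isolates will be tested in triplicate and read at both times. Controls will be reassessed at 48 hours, when further producers can emerge but separation can deteriorate.
6. The hit threshold will be T = m + 4s, where m and s are the mean and standard deviation of the blanks. Only readings at or below T will qualify. Percentage reduction will not be used, since co-culture itself can shift light output in either direction.
7. Every hit will undergo a separate inhibition zone assay, with resources allowing for heavy attrition. Screening hits and confirmed hits will be tabulated separately.

The deodorant shortlist will consist of isolates that meet T in the qualified format and also produce a zone.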